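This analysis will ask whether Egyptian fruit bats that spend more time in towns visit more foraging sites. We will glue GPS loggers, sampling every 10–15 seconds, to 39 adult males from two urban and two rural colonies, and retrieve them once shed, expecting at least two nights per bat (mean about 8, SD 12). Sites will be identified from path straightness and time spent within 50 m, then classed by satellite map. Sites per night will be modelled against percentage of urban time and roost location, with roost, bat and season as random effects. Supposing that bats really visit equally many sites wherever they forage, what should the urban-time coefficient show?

A nonzero coefficient under equal true site numbers requires an error that changes with urban time. Uneven tracking is one candidate, since a standard deviation of 12 nights around a mean of 8 implies many short records and a few long ones. However, the response is sites per night, which does not accumulate with tracking duration, and the bat effect stops long records from counting as many independent animals. Short records mainly add noise. Bias would require early nights to be substantially atypical, perhaps after handling, and urban foragers also to shed their loggers systematically earlier or later. Nothing given suggests that combination.

Site detection could also differ between habitats. Buildings degrade GPS fixes, which might split one stop into several. Yet errors of roughly 5–20 m are small against a 50 m criterion, and fixes every 10–15 seconds readily distinguish a sustained stop from commuting despite occasional outliers. Conversely, neighbouring orchard trees may merge into one site, but so may neighbouring garden trees. That would matter for a count of trees, whereas the question concerns patches defined at the same scale in both habitats. Classifying habitat after detection also keeps the map from influencing the count.

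The urban-time coefficient should therefore be near zero, with a confidence interval that will usually include zero. That interval may be fairly wide if urban time closely follows roost location, but the design gives no good reason to expect a spurious slope. A clearly positive coefficient would be evidence that more urban foraging accompanies more sites per night.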